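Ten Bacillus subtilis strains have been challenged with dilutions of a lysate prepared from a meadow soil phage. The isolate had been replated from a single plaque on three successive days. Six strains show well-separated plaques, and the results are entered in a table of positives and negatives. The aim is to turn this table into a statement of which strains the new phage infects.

Consider what produces a positive entry. A strain scores whenever something in the lysate forms plaques on it. If phages A and B both persisted through purification, as can happen, then

H(stock) = H(A) ∪ H(B),

where H is the set of hosts. Assigning the table to A wrongly adds every strain that only B infects. Since one phage could yield an identical table, other evidence must decide.

Unrelated phages contribute different DNA, so assemble reads from the assayed lysate de novo and examine all well-covered contigs. Rule out misassembly, and check for mixed bases from merged relatives. They may also build different particles, so plot capsid sizes and full tail lengths from many intact virions in electron micrographs.

Because the tape measure protein sets tail length, tail length T ≈ kG, where G is its gene's length. Dividing cancels k:

T(A) / T(B) ≈ G(A) / G(B).

This tentatively pairs genomes with particles, but only for tails differing clearly beyond measurement scatter.

Finally, assign each positive entry by genome-specific PCR on its plaques, controlling with uninfected lawn. Until these checks are done, the table establishes only H(stock).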